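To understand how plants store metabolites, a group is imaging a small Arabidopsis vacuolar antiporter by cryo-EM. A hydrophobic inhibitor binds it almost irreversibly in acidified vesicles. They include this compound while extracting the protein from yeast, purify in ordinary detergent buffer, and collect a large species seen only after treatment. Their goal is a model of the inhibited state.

Add inhibitor again once the antiporter is pure, starting with 100 µM, in molar excess, for two hours on ice.

1. Why might the first exposure be insufficient? Vesicle kinetics may fail in extracts, so drug may never bind or may wash away. Purified protein may still bind it without a gradient.

2. Does the large species demonstrate a drug-bound oligomer? No, it could be empty antiporter attached to a host complex. Look for yeast proteins by mass spectrometry.

3. Does every transporter need redosing? Findings across laboratories are mixed, so compare binding-site density from redosed and original samples.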